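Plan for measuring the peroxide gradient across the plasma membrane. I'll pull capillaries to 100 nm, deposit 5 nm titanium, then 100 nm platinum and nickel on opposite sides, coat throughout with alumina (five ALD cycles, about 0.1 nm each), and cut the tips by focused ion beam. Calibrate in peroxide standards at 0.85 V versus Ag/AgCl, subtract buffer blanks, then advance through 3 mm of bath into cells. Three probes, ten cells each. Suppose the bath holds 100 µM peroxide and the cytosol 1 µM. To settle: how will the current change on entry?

Let's start with what makes alumina a good insulator: a continuous film, usually tens of nanometres thick for electrodes in solution. Five cycles give us about 0.5 nm, barely a couple of atomic layers. On granular deposited metal that is unlikely to close into a film, and even a perfect layer so thin would permit tunnelling. The platinum along our shaft will remain active.

How much leakage could we tolerate? The cut tip exposes roughly 0.03 µm² of platinum. Three millimetres of shaft, widening to tens of micrometres or more, carries roughly 100,000 µm². Even allowing for faster diffusion to the tip, we estimate about 10 pA there in 100 µM peroxide, against up to tens of nanoamperes from the shaft. The coating would need to suppress shaft current about a thousandfold just to make the two equal, which is implausible here.

Calibration could still look beautifully linear, because tip and shaft sit in the same standard. Buffer subtraction won't help, since the shaft signal is real peroxide oxidation. On entry, only the last few micrometres reach 1 µM cytosol, while nearly all the active metal stays in the bath.

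So we expect almost no sustained change, probably under 1% and perhaps with a brief entry transient, instead of a 99% fall. That would falsely suggest no gradient. We should deposit a few hundred ALD cycles before cutting, then confirm that a redox standard gives a tip-sized limiting current that stays constant as immersion depth increases.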